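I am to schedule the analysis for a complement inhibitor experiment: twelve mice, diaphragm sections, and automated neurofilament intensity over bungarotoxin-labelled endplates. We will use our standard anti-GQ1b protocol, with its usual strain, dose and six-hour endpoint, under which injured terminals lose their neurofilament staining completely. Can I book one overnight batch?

I would be treating a stain as evidence of an intact structure hours after damaging it. That overstates survival whenever the stained material outlasts the structure. After anti-GM1, for example, neurofilament can remain as bright fragments, and software credits those terminals as preserved.

But that error requires stained remains. Under our protocol the injured terminals go dark, and I am changing none of the conditions. Lost signal will therefore track injury.

Intensity is adequate here, so I'll book the overnight run. I'll define endplates from bungarotoxin, apply identical acquisition and background settings throughout, average the readings within each mouse, and compare the groups with mice as replicates.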